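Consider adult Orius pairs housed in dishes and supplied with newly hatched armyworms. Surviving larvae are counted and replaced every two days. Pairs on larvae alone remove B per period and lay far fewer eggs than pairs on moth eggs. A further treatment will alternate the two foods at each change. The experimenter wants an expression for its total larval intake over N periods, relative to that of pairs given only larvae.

Exclusive feeding removes N × B larvae. Supplying larvae in a fraction f of periods would remove f × N × B if hunger stayed equal. However, B describes undernourished bugs, while egg-fed bugs apparently bridge short gaps on reserves, eating only r × B per larval period. Their total is f × N × r × B, so relative intake is r × f. With r near 0.3, equal alternation gives about 15% instead of 50%. Evidence for that value is limited, so measure r over several pilot cycles, correcting for predator-free losses.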